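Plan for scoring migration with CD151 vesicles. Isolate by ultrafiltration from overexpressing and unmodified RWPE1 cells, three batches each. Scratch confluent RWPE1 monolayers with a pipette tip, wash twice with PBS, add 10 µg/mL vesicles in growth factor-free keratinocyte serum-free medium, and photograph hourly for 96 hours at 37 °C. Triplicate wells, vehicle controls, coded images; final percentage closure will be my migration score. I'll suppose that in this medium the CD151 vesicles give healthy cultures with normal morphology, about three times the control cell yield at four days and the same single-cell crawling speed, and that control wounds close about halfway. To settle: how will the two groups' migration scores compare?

I need to think about what fills a scratch over 96 hours. Cells crawl into it, but they also divide, and the extra cells spread and sustain the advance of the sheet. Final percentage closure adds these contributions together.

For division to distort the score, the groups would need to differ substantially in cell production during the assay. Here they do, since a threefold yield amounts to about 1.6 extra population doublings over the same four days. Leaving out growth factors does not protect me, because that difference arises in this very medium. Contact inhibition could reduce it in a confluent monolayer, but scratching releases the cells near the edge, exactly where new cells matter most. With control wounds only half closed, there is plenty of space to reveal the advantage, and filling the remainder takes only a modest increase in the well's total cell number. Vehicle controls and coded images would record that difference faithfully without identifying its cause.

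I also wonder about the ceiling. If controls reach about 50%, the treated score can be at most about twice theirs, and any wound that closes early stops providing information. The endpoint will therefore not scale with the threefold yield.

I expect the CD151 group to have a clearly higher migration score, plausibly approaching complete closure against about 50% in controls, even though its cells crawl no faster. The difference would mainly reflect increased cell number, so reading it as enhanced migration would be wrong. To measure migration, I would block division in all groups with a mitomycin C pretreatment titrated to preserve viability, confirm that cell counts stay matched, and use the hourly images to measure edge advance and track cells over the first 12 to 24 hours. Under those conditions, I would expect little or no difference.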